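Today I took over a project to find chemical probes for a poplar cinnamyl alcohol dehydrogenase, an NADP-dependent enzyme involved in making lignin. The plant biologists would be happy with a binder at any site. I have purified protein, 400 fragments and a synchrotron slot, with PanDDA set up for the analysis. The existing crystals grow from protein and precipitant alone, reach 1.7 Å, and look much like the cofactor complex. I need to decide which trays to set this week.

Each event in a screen like this arises when one crystal's density differs from the average of many. A bound fragment can cause that, but so can a loop lying in a different position. With NADP absent, its binding loops may be loose enough to drown my real hits. Good diffraction and overall resemblance tell me little about those few residues.

I'll look there for chain breaks, poor density and raised B-factors in both structures. Unless the apo region is clearly just as well ordered, this week's trays get saturating NADP. That holds even though any site would please the biologists, since a probe for the NADP pocket would probably hit other plant enzymes.

I'll try 5 mM, adjusting until free cofactor in the drop exceeds 19 times its Kd, which gives over 95% occupancy. Substrates and inhibitors stay out.

The case for this is thin and comes from NAD, so I need my own check. I'll confirm that cofactor density survives mock soaking, then examine about 40 solvent-only crystals and several fragment soaks for recurring loop events before committing the library.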